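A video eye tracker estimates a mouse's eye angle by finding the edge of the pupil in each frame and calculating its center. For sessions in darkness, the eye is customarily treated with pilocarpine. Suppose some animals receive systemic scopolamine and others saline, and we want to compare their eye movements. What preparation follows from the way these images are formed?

The pupil in each frame is sized by two opposing muscles, a muscarinic sphincter and an adrenergic dilator. Tracking needs it small enough for its edge to stay visible. Pilocarpine ordinarily achieves this through the sphincter, but scopolamine occupies those receptors. The remaining option is to weaken the dilator. Therefore, supplement pilocarpine with brimonidine 0.2%/timolol 0.5%, whose brimonidine suppresses noradrenaline release. Since a group difference isolates scopolamine only when everything else matches, every animal gets both preparations every time. The advantage is reported but unquantified, so confirm it by logging pupil diameter.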